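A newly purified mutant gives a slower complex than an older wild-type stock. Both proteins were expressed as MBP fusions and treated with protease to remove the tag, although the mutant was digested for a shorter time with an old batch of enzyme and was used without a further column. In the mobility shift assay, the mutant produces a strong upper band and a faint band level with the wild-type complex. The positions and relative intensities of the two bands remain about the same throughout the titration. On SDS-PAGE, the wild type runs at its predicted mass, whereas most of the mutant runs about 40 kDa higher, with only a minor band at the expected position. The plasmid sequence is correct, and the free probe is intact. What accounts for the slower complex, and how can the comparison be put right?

The slower complex is almost certainly RNA bound to uncleaved MBP fusion. MBP adds about 40 kDa, matching the SDS-PAGE result, and the short digest with old protease explains why it remains. The faint band level with wild type comes from the small cleaved fraction. Their constant ratio also fits a fixed mixture of two proteins, whereas oligomerization would usually favor the upper band as concentration rose.

To put the comparison right:

1. Digest a small aliquot with fresh protease. For TEV or 3C, start at about 1:50 protease to protein by mass, overnight at 4 °C with 1 mM DTT. Run treated and untreated samples on SDS-PAGE and in the shift assay. The upper band should give way to the lower one in both, confirming the diagnosis.
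2. Scale up, then remove MBP, residual fusion and protease, ideally by the procedure used for wild type. Heparin usually separates an RNA-binding protein well from free MBP, and size exclusion can remove remaining fusion. Amylose also works, but maltose from an earlier elution must be thoroughly removed first.
3. Spin the sample and remeasure its concentration using the extinction coefficient of the cleaved protein. Some mutants precipitate once MBP is gone, so check the supernatant of the trial digest before committing the whole stock.
4. Repeat both titrations side by side in the same buffer. Because the wild-type stock is older, measure the active fraction of each by titrating against RNA at a concentration well above Kd.

If cleavage remains poor, try more enzyme or a few hours at room temperature. If the mutant still resists cleavage or becomes insoluble, compare both proteins as intact MBP fusions, with MBP alone as a negative control.

Do not report a mutant Kd from the present titration, since it describes a mixture and the tag may affect affinity. There is no need to reclone.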